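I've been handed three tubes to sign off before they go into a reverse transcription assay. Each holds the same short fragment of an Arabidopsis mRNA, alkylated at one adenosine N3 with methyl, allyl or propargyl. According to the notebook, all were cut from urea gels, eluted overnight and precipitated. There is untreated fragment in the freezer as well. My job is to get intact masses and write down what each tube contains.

I could just look for +14, +40 and +38, but those numbers assume the purine survives the workup. An alkyl group on N3 invites water to open the ring, adding 18.01 Da. Formyl loss follows, leaving the strand 9.98 Da below the simple adduct.

Propargyl is where I'd go most wrong. After a urea gel it should be essentially all +28.03, with little or nothing at +38.02 or at the formamide mass, +56.03. I mustn't call that dimethylation and discard it.

The other two only get partway. I'll allow +14.02, +32.03 and +4.03 for methyl, and +40.03, +58.04 and +30.05 for allyl. Whoever runs the assay needs to know those templates may be mixtures.

I'll measure the untreated fragment alongside and request a fresh crude propargylation. The mechanism is only inferred, so I want to see the 10 Da drop myself. A copper-catalysed biotin azide click should still shift the aminoimidazole product on a gel. If doubt remains, I'll digest it and extract m/z 296.13 in positive mode, since I could easily miss it at 260 nm.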